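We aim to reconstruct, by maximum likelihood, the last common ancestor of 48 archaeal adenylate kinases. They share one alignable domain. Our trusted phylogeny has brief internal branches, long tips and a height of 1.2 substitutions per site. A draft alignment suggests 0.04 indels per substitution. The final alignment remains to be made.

MAFFT L-INS-i will provide the main alignment, because it tends to outperform phylogeny-aware aligners for ancestors this deep. PRANK, which gains from a correct guide tree at all depths, will receive ours and provide the comparison. We will withhold that tree from PAGAN and Clustal Omega, where it can damage the root despite helping other nodes.

Both untrimmed alignments will undergo reconstruction on our phylogeny. Conflicting sites and unusually long ancestors will be flagged, as underalignment appears worse than overalignment. Because the evidence is simulated, we will verify root recovery using simulations matched to our family.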